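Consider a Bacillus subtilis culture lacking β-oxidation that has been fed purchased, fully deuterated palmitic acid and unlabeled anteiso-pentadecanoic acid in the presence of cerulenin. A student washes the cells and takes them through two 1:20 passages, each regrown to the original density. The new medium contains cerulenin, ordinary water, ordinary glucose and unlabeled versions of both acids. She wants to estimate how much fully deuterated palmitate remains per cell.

Use the ordinary dilution calculation: (1/20)² leaves about 0.25% of the starting amount per cell.

Such arithmetic becomes unreliable when the chains being removed are ones the cell can make. Clearing native fatty acids under cerulenin can take far longer than predicted, and calls for GC/MS at each passage alongside a control without fatty acids. Here, however, the chain came from a bottle, and cells in unlabeled medium cannot produce fully deuterated palmitate, however incomplete the inhibition. Growth simply shares a fixed stock among more cells, so the student can report her estimate.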